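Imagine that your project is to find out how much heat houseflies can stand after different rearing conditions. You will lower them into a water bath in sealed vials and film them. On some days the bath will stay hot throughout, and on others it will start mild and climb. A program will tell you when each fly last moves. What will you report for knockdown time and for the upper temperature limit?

Before you report either, score some videos yourself, from every treatment in both assays, and subtract your values from the program's. Here is why. At steady heat, the program calls knockdown earlier than you would. Keep its noise threshold, switch to a ramp, and it gives a higher limit than you would. The sign flips! We don't know the cause, or whether other rigs do likewise, so never lend one assay's correction to another. If the scores agree, automate. If the gap is steady, report it and compare within that assay. If it depends on treatment, score by hand.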